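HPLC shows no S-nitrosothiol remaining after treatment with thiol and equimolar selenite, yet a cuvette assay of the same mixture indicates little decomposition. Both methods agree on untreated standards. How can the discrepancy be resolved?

The HPLC is probably right. Thiols reduce selenite to products, probably including colloidal red selenium, that absorb around 334 nm and can replace the signal lost as the S-nitrosothiol decomposes. Absorbance can fall within minutes, then rise to a plateau that makes a finished reaction look stalled. HPLC separates out this interference, and untreated standards never contain it.

Three checks should settle it:

- Scan the full mixture from 300 to 700 nm before adding thiol, then every 30 seconds for 30 minutes, looking for a dip and rebound at 334 nm. The products give a broad, sloping background, whereas surviving S-nitrosothiol gives a distinct band near 335 nm.
- Run thiol and selenite without S-nitrosothiol under the same conditions. Rising absorbance at 334 nm demonstrates the interference, even if the solution looks clear.
- Pass the mixture through a rinsed 3 to 10 kDa spin filter and reread it, with a standard alongside to check recovery. Small S-nitrosothiols pass through while any colloid is retained. A 0.2 µm filter may miss the particles.

If a real band survives filtration, decomposition may instead be continuing while samples wait for HPLC. Quench with N-ethylmaleimide in excess over thiol, keep the sample cold and dark, and analyse it by both methods at once.

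For routine work, use HPLC on quenched aliquots, or lower the selenite until the background is negligible (try 0.5 to 3 µM). Otherwise, estimate decomposition from the absorbance minimum, treating it as a lower bound because the fall and rise can overlap. Subtracting the 500 nm reading does not remove the interference, and blank subtraction alone is unreliable because the S-nitrosothiol may change how much product forms.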